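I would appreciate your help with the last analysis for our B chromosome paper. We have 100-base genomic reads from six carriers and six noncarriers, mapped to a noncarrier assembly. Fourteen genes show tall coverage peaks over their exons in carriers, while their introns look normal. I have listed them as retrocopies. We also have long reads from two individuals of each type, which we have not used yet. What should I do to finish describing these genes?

First, use the long reads to find out whether the extra copies have introns. A complete duplicate can keep conserved exons while its introns diverge until 100-base reads no longer align. That produces the same peaks as a retrocopy, so all fourteen labels are provisional, however sharp the peaks look.

1. Map carrier and noncarrier long reads with a genomic aligner. Long reads can carry an alignment through divergent stretches. If carriers show raised coverage across exons and introns, with many more variants in the introns, call a complete duplicate. This suggests an older copy with exons under purifying selection, but does not prove function.

2. Realign candidate long reads, including clipped and unmapped ones, with a splice-aware tool such as GMAP. Standard NGM-LR or BLASR settings can miss real retrocopies, so flat coverage in the first pass does not exclude one. Genomic reads that join exons directly support a retrocopy. Run this pass separately, since it can leave most ordinary genomic reads unmapped.

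3. Count copies from the short reads. Divide each sample's depth by its genome-wide mean, then calculate the carrier-to-noncarrier ratio R for exons and introns separately. Using the exon value, a single-copy diploid locus has about 2R − 2 extra copies. Watch for poor noncarrier coverage, which inflates R.

4. In the four carriers without long reads, search for exon-exon junctions absent from noncarriers. Assemble the clipped ends and unmapped mates of exonic reads to see whether they enter the next exon or a divergent intron. Clipping alone fits both. These checks follow from the mechanism, but are less established than comparing read types.

5. Accept a structure when it explains all the alignments and recurs across carriers. Otherwise, report amplified exons consistent with either structure.

Both errors are documented only by examples from one group of fishes, and their frequency is unknown, so check each gene individually.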